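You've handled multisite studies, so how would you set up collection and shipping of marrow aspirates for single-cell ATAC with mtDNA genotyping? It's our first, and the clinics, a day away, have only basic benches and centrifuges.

I'd have the clinics ship fresh, unprocessed marrow overnight and do everything else centrally, which minimizes site differences.

Supply kits for collecting 2 to 4 mL of first-pull aspirate into EDTA, with a 2 to 8°C shipper, a temperature logger and padding against freezing. Collect Monday through Thursday and record draw times.

On arrival, isolate mononuclear cells over Ficoll, slowly freeze duplicate vials of about five million in 90% FBS with 10% DMSO, and store in liquid nitrogen. Thaw in batches that mix sites, sort live CD66b-negative cells, then fix and permeabilize whole cells, since isolating nuclei discards the mtDNA.

If delivery would often exceed 48 hours, freezing locally is better, but needs training and dry ice or a minus 80°C freezer. Either way, pilot one shipment per clinic first.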